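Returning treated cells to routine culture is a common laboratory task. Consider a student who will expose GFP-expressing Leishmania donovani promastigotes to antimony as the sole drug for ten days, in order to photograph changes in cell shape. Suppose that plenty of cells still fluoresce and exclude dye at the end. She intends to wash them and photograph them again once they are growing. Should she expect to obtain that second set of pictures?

Apparent viability is a poor guide to recovery when bortezomib has been added to antimony. A sensitive line can then stain well yet mostly fail to regrow within three weeks. These cultures, however, receive antimony alone, after which surviving promastigotes resume growth in drug-free medium. The ordinary reading of the stain holds.

The student should wash the cells, resuspend them in growth medium at 26 °C and look weekly for motile promastigotes, allowing for a lag that can reach five weeks. She should expect recovery and proceed as planned.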